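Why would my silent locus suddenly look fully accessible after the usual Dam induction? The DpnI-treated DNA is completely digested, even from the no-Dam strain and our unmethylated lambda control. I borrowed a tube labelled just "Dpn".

That tube is probably DpnII, which cuts unmethylated GATC, whereas DpnI needs it methylated. Digestion of unmethylated lambda means this result says nothing about your locus.

To check, digest about 500 ng each of unmethylated lambda and plasmid from a dam-positive strain such as DH5alpha for an hour at 37°C, alongside buffer-only controls.

- If only lambda is cut, it's DpnII.
- If both give discrete bands, suspect mixed enzymes or Sau3AI, which ignores Dam methylation.
- If both smear or vanish, suspect nuclease contamination, and replace the buffer and water too if the buffer-only controls degrade.

Then repeat on your remaining undigested DNA with fresh, labelled DpnI, using about 10 units per microgram for an hour and checking that lambda stays intact. You only need another induction if that DNA is gone or degraded.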